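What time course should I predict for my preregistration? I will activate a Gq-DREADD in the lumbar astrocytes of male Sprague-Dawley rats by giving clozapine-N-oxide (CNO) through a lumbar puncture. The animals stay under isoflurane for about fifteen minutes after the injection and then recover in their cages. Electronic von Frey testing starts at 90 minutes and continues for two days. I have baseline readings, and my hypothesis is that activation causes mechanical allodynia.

Withdrawal thresholds after astrocyte activation appear to depend on what the rat felt during the first minutes. With touch and movement, nociceptive synapses strengthen, and without them they weaken. For your current design, I would predict roughly baseline thresholds throughout both days, with neither allodynia nor analgesia. Recovering before the test will not replace the missed input.

To test your hypothesis, implant an intrathecal catheter days ahead, deliver CNO to awake, habituated rats, and let them roam immediately. Standardize handling and log activity for 15 minutes or more. The evidence comes from systemic dosing, so pilot the catheter route against awake intraperitoneal injection, and use the pilot's variability to size your groups.

If you retain an anesthetized arm, dose it through a catheter too, to minimize touch. Include CNO-treated control-vector rats in both arms. Around 1.5, 4.5, 24 and 48 hours, calculate (mean DREADD change from baseline) − (mean control change), and compare arms. Expect an early drop in the awake arm that fades over about two days.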